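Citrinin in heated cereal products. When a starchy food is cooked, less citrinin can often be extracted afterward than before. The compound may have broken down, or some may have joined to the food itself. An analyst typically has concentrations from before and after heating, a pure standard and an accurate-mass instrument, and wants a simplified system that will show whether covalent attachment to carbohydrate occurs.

The detectable sugar conjugates of heated citrinin have mostly lost carbon dioxide as well as water. Expect the simple ester to be weaker by around two orders of magnitude. The useful search ion is therefore [M+H]⁺ 369.1544, with 162.0528 added for each further glucose unit.

Finding this series depends above all on the carbohydrate chosen. Methyl glucoside is convenient because it requires no enzyme treatment, but citrinin can vanish in its presence while leaving virtually no identifiable conjugate. Use starch itself. Dry 200 µg citrinin onto 100 mg, heat for 60 minutes at 140 °C, and break down the chains with 100 µL heat-stable α-amylase in 2 mL water for 30 minutes at 95 °C. After acetonitrile cleanup, run reversed-phase LC with positive electrospray, alongside controls containing each component separately.

Because these assignments have little independent support, verify them locally. Heating 20 µg citrinin with 200 µg dry glucose for 10 minutes at 160 °C supplies a positive control, and substituting ¹³C₆-glucose should move its products up by 6.020 Da.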